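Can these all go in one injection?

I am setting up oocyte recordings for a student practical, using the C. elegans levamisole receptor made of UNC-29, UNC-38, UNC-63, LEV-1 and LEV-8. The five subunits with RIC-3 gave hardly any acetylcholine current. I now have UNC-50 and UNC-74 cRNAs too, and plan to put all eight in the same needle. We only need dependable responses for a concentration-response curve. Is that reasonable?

Mixing all the helpers is the usual shortcut, and it can mislead when untested candidates are added to a silent homomeric receptor, because proteins that help individually can erase the current together. In that case you would add them to RIC-3 singly.

Yours, however, is the heteromeric levamisole receptor, for which RIC-3, UNC-50 and UNC-74 are an established set that works together. Poor current with two of them missing is expected. Inject all eight cRNAs as planned, allow a few days for expression, and record your curve.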